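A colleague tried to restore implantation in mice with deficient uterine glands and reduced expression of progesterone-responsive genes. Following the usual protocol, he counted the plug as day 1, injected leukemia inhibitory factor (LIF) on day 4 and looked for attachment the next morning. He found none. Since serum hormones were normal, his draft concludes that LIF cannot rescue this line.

The conclusion is premature. LIF works only after progesterone has prepared the uterus, and a weakly responding uterus may get there late. Normal serum hormones do not exclude this.

Before using more protein, he should measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5. If the first three rise and Ltf falls to day 4 control levels, the window has shifted. He should then give 50 µg LIF intraperitoneally at 09:00 on day 5 and check attachment on day 6 by blue dye and COX2 staining. Vehicle-treated mutants collected alongside will reveal unaided late implantation. Support for this timing comes from a single line, so his own profile should decide. Targets that never recover argue against waiting.

Attachment may still be followed by poor decidualization. To test longer priming, he can induce diapause in both genotypes by ovariectomy on the morning of day 4, with 2 mg progesterone subcutaneously daily from day 5 until collection. He should give 25 ng estradiol subcutaneously plus 50 µg LIF on day 9, then examine decidua on days 11 and 13.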